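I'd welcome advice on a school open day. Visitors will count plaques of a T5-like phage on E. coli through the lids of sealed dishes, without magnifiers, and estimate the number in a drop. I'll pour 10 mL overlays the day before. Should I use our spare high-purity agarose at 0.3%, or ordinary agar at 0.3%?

Your display needs invisible particles to travel far enough to leave a visible mark. Where that is so, the medium helps set the mark's size, and a tougher medium can keep it small even when no more powder goes in.

Agarose makes the tougher gel here, and probably confines the phage more. Your visitors could be peering at plaques half as wide, and finding only about two thirds as many.

Use the ordinary agar, 3 g per liter over a 1.5% base, and let it set level for half an hour. Resist thickening it to 0.5–0.75% for handling, since you could get pinpoints and a severalfold undercount. Keep the dishes flat and lid-up instead. Rehearse with 0.2%, 0.3% and 0.5% to check that the number stops climbing by 0.3%. For a bolder display, try 0.2%, allowing extra setting time and plating fewer phage.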